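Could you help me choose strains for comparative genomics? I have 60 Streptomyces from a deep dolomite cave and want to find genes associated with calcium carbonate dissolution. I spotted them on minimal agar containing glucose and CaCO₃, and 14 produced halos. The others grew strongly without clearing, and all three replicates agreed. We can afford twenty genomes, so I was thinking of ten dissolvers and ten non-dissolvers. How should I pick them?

The natural first move is to pair each halo former with its closest negative relative. Hold off, because many of those negatives may be dissolvers. Glucose can suppress clearing by cave Streptomyces on minimal medium, potentially hiding more than half of the capable strains. You could end up sequencing dissolvers in both groups. Strong growth and matching replicates do not exclude this, since every replicate contained the sugar.

Establish the labels first.

1. Prepare your main plate without sugar. Per litre, use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. This is the change that matters most. State the nitrogen source in your methods, as growth on ammonium salts can itself acidify a plate.
2. Prepare the same agar with 5 g/l glucose to catch any strains that need it.
3. If you have room, include 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. On this base sugar tends to promote clearing, probably by supplying acid that offsets ammonia. The sugar-free nutrient plate is the first to cut.
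4. Spot all 60 isolates on each medium. Incubate for four weeks at 28°C with uninoculated plates, and score growth separately from clearing.
5. Calculate the fraction positive on each medium and on at least one, treating the latter as a lower bound.
6. On the minimal pair, compare the number clearing only without glucose with the number clearing only with it. Evidence for suppression is narrow, and this shows which way your own collection responds.

Now choose your related pairs. Draw the comparison group from strains that grew but cleared nothing, including the sugar-free minimal plate, and label them as showing no detectable dissolution on those media. Any genes you find will be associated with laboratory capacity, which does not establish activity in the cave.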